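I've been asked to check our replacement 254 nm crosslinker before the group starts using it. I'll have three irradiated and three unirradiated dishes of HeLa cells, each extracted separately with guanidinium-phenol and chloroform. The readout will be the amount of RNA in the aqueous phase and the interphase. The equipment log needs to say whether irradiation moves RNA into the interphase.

Is a separately extracted control enough here? It would fall short if I were naming RNA-binding proteins. In these preparations some protein rises with UV while carrying no detectable RNA, so a new candidate needs lithium chloride cleanup and an RNase-dependent gel shift, or an independent assay.

But I'm measuring the RNA itself, and the log will make no claim about any protein. Extra β-tubulin in an interphase wouldn't alter my conclusion. The ordinary comparison answers the question, so this is what I'll do.

1. I'll grow all six dishes to similar density, rinse them with cold PBS, and drain them equally.
2. I'll irradiate three on ice, with lids off, at our usual dose. The controls will sit on ice for the same time.
3. I'll lyse each dish in the same volume of guanidinium-phenol, add chloroform, and spin to separate the phases.
4. I'll save each aqueous phase and re-extract each interphase the same number of times, pooling the aqueous material from each dish so that I account for its free RNA.
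5. I'll precipitate the interphases, digest them with proteinase K, and purify the released RNA. I'll also purify the aqueous RNA and treat both fractions with DNase, so that DNA doesn't inflate the readings.
6. I'll quantify everything with the same RNA assay. For each dish, I'll divide interphase RNA by the sum of interphase and aqueous RNA.
7. I'll compare that fraction between the groups, checking that total recovery is similar and that the replicates agree.

If the fraction doesn't increase, I'll inspect the bulbs, the dose setting and my extraction. If it is consistently higher with irradiation, I'll log that the instrument moves RNA into the interphase. I'm going ahead with the separate unirradiated controls as planned.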